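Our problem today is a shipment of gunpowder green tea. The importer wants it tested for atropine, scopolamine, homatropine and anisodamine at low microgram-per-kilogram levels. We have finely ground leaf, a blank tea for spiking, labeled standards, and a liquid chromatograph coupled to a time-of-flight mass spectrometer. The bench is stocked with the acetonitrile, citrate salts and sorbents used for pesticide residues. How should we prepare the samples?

Extract the powder dry, in acetonitrile alone, with about thirty minutes of shaking. Leaving out the customary water is your most important decision, because hydration markedly reduces these peaks. Citrate holds the pH around 5 to 5.5, far below the pKa of atropine, about 9.8, and of scopolamine, about 7.6. Both are almost entirely charged, so they probably stay in any water layer you provide.

Weigh out 2.5 g and add isotope-labeled atropine and scopolamine. Pour in 20 mL of acetonitrile, vortex for a minute, and shake for thirty, although anisodamine may gain nothing from the shaking. Next add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5. Vortex for another minute and spin for five minutes at about 3,600 × g.

Transfer 6 mL onto 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, mix, and spin again. Dry 5 mL under nitrogen at 40 °C, take up the residue in 250 µL of methanol, and filter it for injection.

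The evidence here is narrow, so test the choice yourselves, with and without water, at equal acetonitrile volumes. For each version, spike one blank before extraction and another afterward, and call their raw areas A and B. An equivalent solvent standard gives C. Then A/B is your absolute recovery, and B/C below one reveals ion suppression. Hydrate only if these figures support it. Corrected recoveries cannot settle the matter, since the labeled standard is lost alongside the analyte and the answer can still look close to 100%.

Finally, alkaloids inside a weed fragment may be harder to extract than a spike. Before reporting on the shipment, run naturally contaminated or reference material by both this procedure and an acidified aqueous methanol extraction.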